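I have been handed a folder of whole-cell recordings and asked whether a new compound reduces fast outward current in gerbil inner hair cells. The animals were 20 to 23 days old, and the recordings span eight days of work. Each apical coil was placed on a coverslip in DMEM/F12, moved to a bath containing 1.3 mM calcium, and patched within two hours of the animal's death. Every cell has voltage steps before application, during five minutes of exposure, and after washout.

The medium makes me stop and think. When post-hearing gerbil cells spend days in millimolar calcium, most resting transducer channels stay shut and the cells regress. They remain recordable for at least eight days, but lose fast BK current by about day 5 and regain the immature inward rectifier, around 100 pA by day 8. For a long culture I would want free calcium near 40 µM to help preserve BK.

These cells, though, were all patched within two hours. The eight days are just the recording calendar, and no coil had time to undergo a change that takes days. I have no need for calcium buffering or extra culture controls.

I will do the usual paired analysis. I will read the current near −25 mV, 0.7–1 ms after the step from −84 mV, and calculate fractional block as 1 − (current in drug / baseline current). I will check that series resistance held steady, use washout to distinguish block from rundown, and summarise by animal. A reversible reduction can be reported as an acute drug effect.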